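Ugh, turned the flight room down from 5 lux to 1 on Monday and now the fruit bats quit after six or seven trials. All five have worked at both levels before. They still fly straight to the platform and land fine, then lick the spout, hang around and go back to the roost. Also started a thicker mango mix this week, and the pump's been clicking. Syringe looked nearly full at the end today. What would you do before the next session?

I'd fix the reward line first. The clicking and nearly full syringe suggest the pump is stalling on the thicker mango, so the bats land, get little or nothing, and give up. Leave the room at 1 lux, since they've worked there before and still land well.

- Flush the tubing and spout with warm water, check for kinks, and reload with the old mix. If you only have mango, sieve it and thin it to the old consistency.
- Prime to the tip, trigger 20 rewards into a cup at platform height, and compare the amount with what you programmed.
- If it still clicks, disconnect the tubing and run it again. Smooth running means the line or spout needs clearing or replacing, while continued clicking points to a sticky syringe or slipping drive.
- Weigh the bats and make up any missed food, as they may have been short since Monday.

Start the next session with a couple of free rewards so they discover the spout works again, and keep a hand syringe ready as backup. They should pick up within a session or two. If they still quit with the old mix flowing properly, try one session at 5 lux.

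To use the thick mix later, fit shorter, wider tubing and a smaller syringe, then recalibrate the volume.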